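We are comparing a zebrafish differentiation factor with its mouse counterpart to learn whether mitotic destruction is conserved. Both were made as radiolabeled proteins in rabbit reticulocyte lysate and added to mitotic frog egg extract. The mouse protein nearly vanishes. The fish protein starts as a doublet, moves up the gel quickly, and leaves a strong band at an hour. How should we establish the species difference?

That starting doublet suggests the lysate has already phosphorylated your fish protein. This could speed its passage into a protected, hyperphosphorylated form and mimic a species difference. Split both translations, and give one portion of each alkaline phosphatase beads for 30 minutes at 37°C, enough to leave only the fastest band. Put all portions through desalting spin columns, removing the beads, then compare them in one extract, summing all bands relative to time zero. The precedent is just one protein, so see whether the gap survives treatment before attributing it to evolution.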